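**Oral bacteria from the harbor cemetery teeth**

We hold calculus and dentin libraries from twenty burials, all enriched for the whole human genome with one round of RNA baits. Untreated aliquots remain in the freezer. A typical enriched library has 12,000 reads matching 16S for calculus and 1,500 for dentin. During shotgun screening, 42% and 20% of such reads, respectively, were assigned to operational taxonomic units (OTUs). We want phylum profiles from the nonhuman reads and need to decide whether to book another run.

1. **Discount the screening rate first.** Calculate assigned reads as N × p × r, where N is the captured 16S count, p is the shotgun assignment rate, and r is the captured rate divided by the shotgun rate. Begin with r = 0.5 for calculus, giving 12,000 × 0.42 × 0.5, or about 2,500. Screening alone would promise about 5,000, but capture can halve assignment. Apply the discount even if the 16S proportion is steady, human content is below 1%, and human fragments are longer.

2. **Treat dentin separately.** Its losses tend to be greater, so use r = 0.15–0.3. This predicts only 45–90 assigned reads, which is too few for a dependable profile.

3. **Measure our own ratio.** Sequence several untreated aliquots alongside their captured partners and process them identically. The starting factors have narrow support and are untested for other capture protocols. Log the 16S proportion and assignment rate separately, because one can hold while the other falls.

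4. **Check duplication before booking.** Calculus needs roughly twice the shotgun depth for an equal assigned count. However, capture can raise duplication by tens of times, and rereading the same molecules adds no information.

5. **Inspect rejected reads if assignment drops.** Look for host matches, low complexity, and chimeras. The cause of the loss is unknown, although permissive alignment might admit sequences that OTU picking then refuses.

6. **Set rarefaction from assigned counts.** A threshold based on 16S matches or screening yields could discard usable libraries. Compare each captured profile with its untreated partner at equal depth. Expect similar phylum proportions in calculus, since fewer reads need not mean a distorted broad profile.

7. **Validate other uses before pooling.** Agreement among phyla does not establish agreement in genera, diversity, or function, so test each before combining captured and shotgun data.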